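How can a working assay overlook the very thing it was chosen to find? Immunologists often screen for tumour-killing T cells by watching them multiply beside tumour cells. Yet some kill without measurably dividing, possibly because the tumour supplies too little of the extra stimulation that division needs.

Electron microscopists judge how many motor proteins coat a filament from a signal produced by their regular spacing. A motor that binds well but wobbles gives little signal and seems scarce. Each assay demands something extra, division in one and order in the other.

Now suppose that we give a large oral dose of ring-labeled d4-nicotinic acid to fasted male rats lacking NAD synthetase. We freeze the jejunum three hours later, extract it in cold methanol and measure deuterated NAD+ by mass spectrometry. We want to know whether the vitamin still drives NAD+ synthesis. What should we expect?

Our extra demand is that the product inherit particular atoms, and any route that discards them goes uncounted. Synthesis corresponds to killing or binding, and keeping the ring to division or order. Expect little label, then, even if NAD+ rises.

In mice lacking the synthetase, intestinal NAD+ does rise, unlabeled. The precursor becomes nicotinic acid riboside, and the enzyme BST1 probably swaps its labeled base for endogenous nicotinamide. The resulting nicotinamide riboside needs no synthetase to become NAD+.

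In rats this is only a suspicion, so add a vehicle group. Measure unlabeled, labeled and total NAD+ per milligram of tissue, and judge the response by the rise in the total over vehicle. Then examine both ribosides. An unlabeled gain in NAD+, with more labeled nicotinic acid riboside and more unlabeled nicotinamide riboside, would support exchange.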